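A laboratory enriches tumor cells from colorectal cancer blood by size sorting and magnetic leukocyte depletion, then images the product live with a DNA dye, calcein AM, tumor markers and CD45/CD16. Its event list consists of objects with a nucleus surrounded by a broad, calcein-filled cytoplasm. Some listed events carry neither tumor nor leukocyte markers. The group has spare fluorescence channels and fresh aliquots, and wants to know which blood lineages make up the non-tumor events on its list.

Start with how an object reaches the list. It must be large enough to be collected, escape the magnet and satisfy the imaging criteria.

If DNA signal were the only imaging criterion, the total would be intact cells plus bare nuclei. Free nuclei can pass both enrichment steps and dominate the background, and they would need a positive stain such as concanavalin A. Here, however, every listed object has broad cytoplasm that retains calcein, which requires an enclosing plasma membrane. Bare nuclei cannot meet that criterion. Their term drops out, and ordinary lineage staining is the right approach.

Let N be the number of listed events without tumor markers. Then

N = L + E + M + U,

where the terms are leukocytes, erythroblasts, megakaryocytes and unclassified cells. Leukocytes appear because depletion is incomplete. Erythroblasts and megakaryocytes appear because leukocyte beads do not efficiently target them. All retain a surface on which antibodies can act, which leads to the following steps.

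1. Add glycophorin A and CD41 to the existing panel, collect brightfield images and keep the same listing criteria.
2. Correct spectral overlap with single-stain controls, and set gates with fluorescence-minus-one controls.
3. Remove tumor-marker-positive cells to obtain N.
4. Count cells with CD45/CD16 as their only lineage signal toward L, and those with only glycophorin A toward E.
5. Count cells with only continuous CD41 and megakaryocyte morphology toward M. Ignore CD41 specks, which are attached platelets.
6. Calculate U = N − L − E − M.
7. Divide each count by N for its share, and by milliliters of input blood for its concentration. Process healthy blood in the same way for reference.

If U is large and the controls are sound, further lineage antibodies are a sensible next step, although some of these cells may be marker-negative tumor cells. The resulting shares describe the intact cells on the list, as the group intended.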